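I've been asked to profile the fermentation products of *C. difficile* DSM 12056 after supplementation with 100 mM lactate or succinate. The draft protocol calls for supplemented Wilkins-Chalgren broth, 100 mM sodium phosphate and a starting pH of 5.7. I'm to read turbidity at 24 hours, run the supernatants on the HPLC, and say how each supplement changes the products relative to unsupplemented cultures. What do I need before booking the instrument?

How well these cultures grow with an acid depends on the buffer around it. At this pH, the strain is untroubled by 100 mM phosphate or by this much succinate, but with both I should expect only about a quarter of the usual turbidity. Phosphate also goes with lower turbidity when lactate is present. My unsupplemented control would look fine, and I could mistake the products of a stunted culture for a response to the supplement alone. Dividing by turbidity wouldn't guarantee a fix, since inhibited cells might ferment differently.

So I'll first grow lactate, succinate and unsupplemented cultures at each of 0, 10, 50 and 100 mM phosphate. I'll express turbidity relative to the unsupplemented culture at the same phosphate level and see whether that fraction changes. I need pH before and after, too, because fermentation could move it in the weaker buffers.

If phosphate alters a supplement's effect and pH isn't responsible, I'll try the least buffer that limits drift to about 0.2–0.3 units. I can't assume that 10–50 mM will manage it. I'll book the HPLC once a weaker or different buffer holds pH without altering the supplements' effects.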